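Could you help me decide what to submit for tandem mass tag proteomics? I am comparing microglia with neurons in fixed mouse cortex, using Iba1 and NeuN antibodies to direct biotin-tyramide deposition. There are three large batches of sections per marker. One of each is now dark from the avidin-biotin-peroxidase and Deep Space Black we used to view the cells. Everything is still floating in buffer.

Submit all six batches. Omitting the dark ones over possible avidin interference would raise your standard error by about 22%, and such tissue still enriches on streptavidin after hot lysis. Sonicate each batch in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, hold at 99 °C for an hour, and dilute to 2% SDS for capture. Tag each separately. Because the supporting evidence is limited, verify by principal component analysis that dark batches sit with their own marker. Adjust for staining or remove them only if they deviate consistently beyond replicate scatter.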